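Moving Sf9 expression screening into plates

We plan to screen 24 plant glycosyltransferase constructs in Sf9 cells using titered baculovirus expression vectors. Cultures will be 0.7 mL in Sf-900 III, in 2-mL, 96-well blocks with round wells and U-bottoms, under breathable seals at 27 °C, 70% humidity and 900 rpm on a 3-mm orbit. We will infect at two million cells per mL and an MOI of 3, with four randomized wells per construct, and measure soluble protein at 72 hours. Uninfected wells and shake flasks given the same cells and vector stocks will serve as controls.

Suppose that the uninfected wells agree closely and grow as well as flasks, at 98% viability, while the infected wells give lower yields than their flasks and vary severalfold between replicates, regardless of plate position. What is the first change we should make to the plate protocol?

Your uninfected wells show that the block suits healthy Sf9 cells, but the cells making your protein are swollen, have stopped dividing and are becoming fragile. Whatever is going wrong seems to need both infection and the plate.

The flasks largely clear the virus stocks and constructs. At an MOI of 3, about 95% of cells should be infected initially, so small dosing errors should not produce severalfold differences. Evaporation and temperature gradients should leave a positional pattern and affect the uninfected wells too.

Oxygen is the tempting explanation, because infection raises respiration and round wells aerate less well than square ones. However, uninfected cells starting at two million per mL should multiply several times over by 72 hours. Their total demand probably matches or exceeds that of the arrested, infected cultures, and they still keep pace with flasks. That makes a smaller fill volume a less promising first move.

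Shear is also a weak fit, since Sf-900 III contains a protectant and identical wells should suffer much the same damage. But do the cells stay suspended once they swell? A 25% increase in diameter makes a cell sink roughly 1.6 times faster, and the bottom of a narrow, smooth well can be fairly quiet while the surface swirls. The thriving controls show only that 900 rpm lifts smaller cells.

If infected cells collect in the U-bottom, they will run short of oxygen and nutrients locally, however well supplied the liquid above them is. A small deposit also traps more cells, so chance differences between wells can grow large. That would explain both the low yields and the scatter without a positional pattern, which makes settling the most likely risk.

I would first raise the speed substantially, trying about 1,200 rpm on the same orbit and changing nothing else. Confirm with medium that the seal stays dry, then compare one construct at both speeds, looking for less sediment and tighter, higher yields in the faster run.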